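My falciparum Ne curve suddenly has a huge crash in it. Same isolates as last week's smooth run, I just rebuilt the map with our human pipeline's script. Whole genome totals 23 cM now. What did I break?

The script almost certainly applied the human rate of 1 cM/Mb, which gives exactly 23 cM for a 23 Mb genome. Falciparum runs at about 13.5 to 15 kb per cM, so you should have roughly 1,500 to 1,700 cM. Every segment now looks about 70 times too short, and most chromosomes are shorter than a typical 2 cM cutoff, so the crash tells you nothing about the parasites.

1. Restore last week's map if you have it. Otherwise, calculate cM as the base pair position divided by 15,000, or by 13,500 to match hmmIBD's default.
2. Check that you have all 14 nuclear chromosomes, running from about 45 cM for chromosome 1 to about 220 to 245 cM for chromosome 14. Human scripts can also mishandle Pf3D7 chromosome names.
3. Rerun everything that read the bad map, including IBD calling if it did. Rescaling the output won't recover segments that were already discarded.
4. Compare segment counts and lengths with last week's, then rerun the Ne estimate with the same settings and seed.

The smooth curve should return. If it doesn't, diff the two runs' logs and inputs for other human defaults, especially length thresholds and masks. It's also worth making the script stop whenever a falciparum map totals outside about 1,200 to 2,500 cM.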